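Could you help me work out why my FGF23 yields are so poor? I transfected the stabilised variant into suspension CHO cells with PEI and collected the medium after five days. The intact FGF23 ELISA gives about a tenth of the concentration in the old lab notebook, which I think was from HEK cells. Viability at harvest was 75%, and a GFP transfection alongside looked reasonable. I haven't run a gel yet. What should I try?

The likeliest cause is the change of host, since transient PEI transfection often yields several times less in CHO than in HEK. Before optimising, run a reducing Western of medium and cell pellet, with antibodies covering both ends if possible and some old protein if any survives.

1. If full-length protein near 32 kDa is faint everywhere, expression is low. Try suspension HEK293 at about 1 million cells/ml, with 1 µg DNA and 3 µg PEI per ml. If you need CHO, feed and shift to 32 °C the day after transfection. GFP shows delivery, but says little about secreted yield.
2. If you see fragments around 18 and 12 kDa, the protein is being cut and the intact ELISA will miss it. Confirm the mutations by sequencing, then harvest on day three or four, above 85% viability, into protease inhibitors. If fragments persist, try HEK, since a variant that resists one line's proteases may still be cut by another's.
3. If the medium has a strong full-length band, suspect the ELISA. Run serial dilutions, because concentrated samples can read falsely low, and check that the kit recognises your variant and species.
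4. If it is mostly in the pellet, secretion is poor. Check the signal peptide and tag placement, and consider coexpressing GALNT3, whose glycosylation helps secretion of intact FGF23.

For the next attempt, run small HEK and CHO cultures side by side and sample on days two to five. Check which assay the notebook used too, as a C-terminal ELISA also counts fragments.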